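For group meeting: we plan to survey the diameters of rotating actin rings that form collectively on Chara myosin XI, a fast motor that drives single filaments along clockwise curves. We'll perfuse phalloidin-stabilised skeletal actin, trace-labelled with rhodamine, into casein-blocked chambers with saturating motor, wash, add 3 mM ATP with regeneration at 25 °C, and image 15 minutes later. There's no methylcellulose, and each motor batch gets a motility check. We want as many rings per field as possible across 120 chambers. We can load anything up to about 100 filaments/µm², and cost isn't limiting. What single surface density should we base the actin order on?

We should start with what makes a ring. Each filament already curves clockwise, but a persistent collective ring needs filaments to meet, align and hold one another on a shared track. For filaments a few micrometres long, geometric overlap begins at or below about one per square micrometre. Without methylcellulose pressing them against the surface, however, many encounters will end in simple crossing. We therefore expect to need several times that density before collective order becomes reliable.

Does that mean we should load the maximum? At 100 filaments per square micrometre, assuming a length of five micrometres, we would have 500 micrometres of actin on each square micrometre of glass. With a width near eight nanometres, that is about four complete layers. Filaments would compete for access to motors, and their neighbours would probably force them into broad aligned streams, frustrating the gentle curvature that closes a ring. Extra actin could also thicken existing rings without adding new ones. Ring number should therefore peak at an intermediate loading. At ten filaments per square micrometre, the same arithmetic gives about forty percent coverage, allowing frequent encounters while leaving room for separate rings with empty centres.

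Could the other conditions push us higher? Fast motors can break filaments, and washing removes some, but phalloidin limits depolymerisation and a saturating motor lawn should retain most bound actin. Dead heads could pin filaments, although our batch motility checks address that. Nor does the timing call for crowding, since this motor can carry a filament millimetres in fifteen minutes, with regeneration maintaining the ATP. None of these justifies approaching the ceiling.

We will base the order on ten filaments per square micrometre. We are fairly sure an intermediate density beats the maximum, but the exact peak could lie a factor of two or three away. Our one precaution is to bracket that value in the first few chambers before filling the rest of the 120.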